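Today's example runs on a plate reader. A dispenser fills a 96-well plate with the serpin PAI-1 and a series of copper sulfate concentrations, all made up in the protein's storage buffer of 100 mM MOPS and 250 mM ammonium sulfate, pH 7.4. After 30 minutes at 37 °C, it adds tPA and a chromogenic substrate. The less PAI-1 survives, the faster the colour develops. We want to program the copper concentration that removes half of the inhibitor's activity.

Before you touch the copper settings, give the dispenser a second buffer. The ammonium sulfate that keeps PAI-1 active also suppresses its inactivation by copper, and that happens in the well, whatever instrument reads it afterwards. At 250 mM salt, expect to need more than 1000 µM copper to halve activity. At 100 mM, expect roughly 150 µM.

So keep the protein reservoir cold, at 10 µM in storage buffer. At the last moment, dispense 20 µL into 30 µL of warm 17 mM MOPS containing the copper, already corrected to pH 7.4. You now have 4 µM protein in 100 mM salt. Cover zero and 5–1000 µM final copper, and give every well exactly 30 minutes.

Add a slight excess of tPA, and include wells without PAI-1 to see whether copper disturbs the readout. Divide the inhibition at each dose by that in incubated copper-free wells, then interpolate 0.5 against log copper. Those midpoints rest on limited gel data, so run both salt levels on your first plate to verify that dilution restores sensitivity.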